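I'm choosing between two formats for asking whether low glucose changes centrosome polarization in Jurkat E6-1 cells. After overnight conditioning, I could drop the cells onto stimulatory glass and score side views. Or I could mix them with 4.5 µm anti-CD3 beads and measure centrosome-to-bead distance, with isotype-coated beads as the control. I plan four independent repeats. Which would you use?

Ask of each format whether a cell could earn a positive score by some other route. Where the target is portable, it can be carried toward the organelle as well as the reverse, and a fixed image gives the same distance either way.

Jurkat cells can take in those anti-CD3 beads efficiently, so some of your apparently polarized cells could simply have a bead in the cytoplasm. If low glucose reduces uptake, you might report a polarity defect that isn't there. Isotype beads won't expose this, since they may be engulfed less, and four repeats would reproduce the bias four times. Nor would I rely on discarding affected cells, as those left may be atypical.

Use the glass, which can't be internalized. Bind 1 µg/ml mouse anti-CD3 to the cells for 20 minutes on ice, then transfer them to chambers coated with 25 µg/ml anti-mouse IgG. Fix after 15 minutes at 37°C. Include a non-activating adhesive surface for each medium, and score at least 70 cells per condition in z-stacks, accepting only centrosomes that both side views show centered and at the glass.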